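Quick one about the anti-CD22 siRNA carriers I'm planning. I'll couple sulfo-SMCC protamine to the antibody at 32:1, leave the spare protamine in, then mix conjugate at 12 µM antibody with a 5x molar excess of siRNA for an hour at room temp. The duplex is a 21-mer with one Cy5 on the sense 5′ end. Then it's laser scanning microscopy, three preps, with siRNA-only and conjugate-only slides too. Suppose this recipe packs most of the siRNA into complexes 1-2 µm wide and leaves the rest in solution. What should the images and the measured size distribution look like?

Picture one duplex entering the mix. It is at about 60 µM, carries roughly 40 negative charges, and meets an excess of positive charge from bound and spare protamine. It is captured within moments and spends the hour in a growing complex. Its Cy5 could add some stickiness, but one dye would have to compete with dozens of electrostatic contacts to redirect assembly. A modest size difference from unlabelled material is possible, but your assumed 1-2 µm already describes this labelled recipe.

Once packed, the dye has close neighbours and may be partly quenched. To hide the particles, that quenching would have to cancel their enrichment over the solution. If most of the siRNA occupies roughly a percent of the volume or less, the enrichment is hundreds-fold or more, so even a tenfold loss of brightness leaves clear contrast. You just shouldn't use intensity to calculate the fraction packaged.

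On the slide, the complex diffuses roughly a micrometre in a second and gradually settles or sticks to the glass. Moving particles may look distorted in slow scans, and drying could make them clump, but a sealed, wet mount in the same buffer, imaged promptly near the coverslip, should preserve what was in the tube.

You should see distinct, bright, roughly round Cy5 particles over a dimmer, even background of free siRNA. The size distribution should peak around 1-2 µm, with similar results across the three preps. With a high-aperture objective, lateral resolution is roughly 0.3 µm, so these sizes are measurable, with slight broadening, a few small values from off-centre sections and a tail from touching particles. Free siRNA will contribute haze without forming a second size peak. The siRNA-only slide should be uniformly fluorescent, and the conjugate-only slide should be essentially dark in the Cy5 channel.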